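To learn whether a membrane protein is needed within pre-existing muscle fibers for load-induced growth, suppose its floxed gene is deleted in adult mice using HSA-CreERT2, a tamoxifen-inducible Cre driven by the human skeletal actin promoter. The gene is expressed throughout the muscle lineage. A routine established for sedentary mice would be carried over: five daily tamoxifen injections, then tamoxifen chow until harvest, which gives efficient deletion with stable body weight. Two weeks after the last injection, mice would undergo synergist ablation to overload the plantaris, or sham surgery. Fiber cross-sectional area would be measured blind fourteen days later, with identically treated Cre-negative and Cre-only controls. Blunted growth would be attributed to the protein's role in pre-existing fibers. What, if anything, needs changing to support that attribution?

Let's work out which nuclei lose the gene, and when. During the injections, the skeletal actin promoter puts CreERT2 in differentiated fibers, so their nuclei recombine. Quiescent satellite cells should keep the intact gene. In a sedentary mouse those cells contribute little over a few weeks, so continuing the chow hardly changes who is targeted.

Tamoxifen and Cre could affect growth themselves, but your identically treated controls cover that. Shams show any baseline atrophy, and blinding protects the measurement.

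Now we overload the plantaris. Satellite cells activate, divide and differentiate, then fuse into existing fibers or form small new ones. As they differentiate, they switch on the skeletal actin promoter, and the chow is still supplying tamoxifen. So they can delete the gene too, around the time of fusion or afterward, though findings on this vary from lab to lab. Since the gene is expressed throughout the lineage, losing it there could impair their fusion or the growth of new and regenerating fibers. Either could lower mean cross-sectional area without the protein being needed in the original fibers. Neither control would reveal that, because neither deletes the gene.

Might leftover protein carry those cells through? Possibly, but we haven't been given its turnover, and fourteen days leaves considerable time to lose it.

What if tamoxifen stops before surgery? Deletion in the original myonuclei is permanent, so that needs no maintenance. Incoming nuclei would then stay intact and might restore some protein to the fibers they join. That could mask a requirement, making normal growth less conclusive, but blunted growth would be attributable to deletion in pre-existing fibers, which is the claim you want. The other cost is that your efficient deletion was established with injections plus chow, so it may not hold for injections alone.

I'd drop the chow in every group, keep the five injections, and use the existing two-week gap as a tamoxifen-free washout, which should leave little active drug. Confirm in a small cohort that the protein is depleted from plantaris fibers by the day of surgery, then run the overload comparison as designed.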